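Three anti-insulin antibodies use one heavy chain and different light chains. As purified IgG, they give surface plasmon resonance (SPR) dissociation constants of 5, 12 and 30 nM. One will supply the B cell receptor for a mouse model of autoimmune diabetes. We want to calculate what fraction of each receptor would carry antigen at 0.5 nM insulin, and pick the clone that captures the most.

Antigen on a cell arrives and leaves at rates belonging to the membrane receptor. At free concentration C, occupancy f obeys df/dt = kon × C × (1 − f) − koff × f. At equilibrium, f = C/(C + KD), where KD = koff/kon.

Inserting the SPR constant assumes that soluble IgG shares that ratio. This can fail enough to reverse rankings, even with monomeric insulin and matched receptor levels. The evidence is limited and the cause unresolved, so test the assumption by expressing all three on B cells.

With N receptors, brightness a, background B and wash time w, the signal is S = B + a × N × f × exp(−koff × w).

Therefore, fix N with a narrow Fab-stained immunoglobulin gate, keep w short and constant, and estimate B with a nonbinding receptor. Titrate insulin, including mouse insulin, from 0.1 nM to 10 µM, remembering that it self-associates at micromolar levels. Calculate (S − B)/(Ssat − B), where Ssat is the saturating signal.

Excess unlabeled competitor prevents labeled insulin from rebinding, leaving S = B + amplitude × exp(−koff × t), with half-life 0.693/koff. Choose by measured occupancy at 0.5 nM, supported by that half-life.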